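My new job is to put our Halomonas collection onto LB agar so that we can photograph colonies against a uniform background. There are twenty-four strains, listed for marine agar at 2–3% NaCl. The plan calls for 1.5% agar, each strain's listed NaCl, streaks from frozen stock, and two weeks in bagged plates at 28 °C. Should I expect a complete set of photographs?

I notice that we are replacing the whole recipe while keeping one number from it. That treats the number as a property of the organism, when it really describes the organism and its surroundings together. A dose that is ample in one setting can fall short in the next.

For me, the inherited number is 2–3% NaCl and the new setting is tryptone and yeast extract. So I should be prepared for some bare plates. My instinct would be to label those strains "needs sea salts" and leave them out of the set, and I'd have no grounds for it.

What is known comes mainly from liquid culture. There, Halomonas salt requirements depend on the base medium, and failure in LB at the marine NaCl level doesn't prove that a nutrient is absent. Going to 8% NaCl alone brings back about three quarters of the low-salt failures. With the mechanism unknown, I can only suspect that agar behaves likewise, but side-by-side streaks should tell me.

I'll pour the main batch at 80 g total NaCl per litre, counting the salt in the premix, and a fallback at 20 g. Each strain also gets its listed level and a marine agar control. Anything that grows only at 8% in LB gets restreaked on that agar, and I'll label each photograph with both medium and NaCl.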